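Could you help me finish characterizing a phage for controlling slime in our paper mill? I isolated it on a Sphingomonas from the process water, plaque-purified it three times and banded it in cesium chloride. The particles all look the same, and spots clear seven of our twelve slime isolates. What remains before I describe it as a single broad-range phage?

Most people would pick another plaque and take more micrographs. However, distinct phages can look identical, band together and keep reappearing in the same plaques, although how commonly is unknown. Credit those seven isolates to the stock for now. First, deeply sequence nuclease-treated particles from the tube you spotted, assemble de novo and examine every viral contig. If one genome explains essentially all viral reads, call it one phage. If several assemble, run PCR specific to each on fresh plaques. Regrow, resequence and respot those with one marker, or report co-occurring phages if the markers remain paired.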